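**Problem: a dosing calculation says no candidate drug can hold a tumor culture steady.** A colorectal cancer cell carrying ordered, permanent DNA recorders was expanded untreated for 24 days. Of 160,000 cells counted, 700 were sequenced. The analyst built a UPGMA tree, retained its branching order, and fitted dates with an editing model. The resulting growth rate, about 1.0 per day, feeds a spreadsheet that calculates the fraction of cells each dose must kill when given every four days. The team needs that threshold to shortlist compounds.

**Diagnosis:** The branching order came from clustering and stayed locked while the dates were fitted. That combination can inflate growth twofold or more. One untested explanation is that misplaced cells share few leading edits with their supposed relatives, forcing nearly blank ancestors. The model cannot relocate those cells, so it packs divisions into the first days. Here, exp(24 × 1.0) predicts over 20 billion cells, against 160,000 counted.

**Correction:**

1. Return to the recorder reads and infer topology and times jointly with SciPhy in BEAST 2. This is the change that matters most. Use tape-specific editing rates, unequal insertion probabilities and an origin fixed at 24 days. Expect a run on the order of two weeks. Fewer randomly chosen cells should be quicker but less precise.

2. If you cannot afford that, recover the UPGMA tree as it was before dating. Multiply each branch by 24/root height, and fit a birth-death-sampling model with the times held constant. The dates may run early, and the interval ignores uncertainty in the tree. Early saturation or changing editing rates can defeat this shortcut.

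3. Estimate the sampling fraction as an effective parameter. Run a comparison fixed at 700/160,000, bearing in mind that fixing it can itself shift growth.

4. Extract r, the birth rate minus the death rate, with its interval. Birth, death and sampling cannot all be identified separately.

5. Check exp(24r) against the count and ln(2)/r against measured doubling times. Do both even if you let growth vary over time, because an impossible early burst can reproduce the count. These checks matter because evidence on the error's size and direction is sparse.

6. Recalculate the required kill as 1 − exp(−4r), assuming survivors regrow at the untreated rate, and convert both interval limits likewise. A rate of 1.0 demands about 98% per dose, whereas 0.5 would demand about 86%. Reconsider any compounds rejected under the old threshold.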